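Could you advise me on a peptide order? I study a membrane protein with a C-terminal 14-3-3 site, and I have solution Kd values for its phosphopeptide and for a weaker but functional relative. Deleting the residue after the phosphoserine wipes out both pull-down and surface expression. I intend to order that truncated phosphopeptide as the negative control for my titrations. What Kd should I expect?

Expect roughly 3 to 25 times its parent's Kd, which may still be tighter than your functional relative. Use unphosphorylated peptide as the negative control instead. Both of your cell-based assays require phosphorylation, and the deletion can impair that too, so two moderate defects can look like total failure. Synthesis bypasses one of them. Few tails support this range, so check it by titrating the truncated phosphopeptide with gamma from 1 nM to 100 µM. Then measure cellular phosphorylation separately on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine controls.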